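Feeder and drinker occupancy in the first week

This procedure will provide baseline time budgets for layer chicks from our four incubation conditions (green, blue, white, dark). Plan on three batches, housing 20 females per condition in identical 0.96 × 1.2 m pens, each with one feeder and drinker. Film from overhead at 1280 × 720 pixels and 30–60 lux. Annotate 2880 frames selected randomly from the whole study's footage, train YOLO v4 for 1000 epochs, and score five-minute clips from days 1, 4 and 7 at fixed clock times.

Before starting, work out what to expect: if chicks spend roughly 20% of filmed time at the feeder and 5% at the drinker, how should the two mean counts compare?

I start with the arithmetic: the mean number of chicks at a resource is the group size multiplied by the fraction of time each spends there. That holds even if they feed in synchronised bouts, so my question is whether the camera will count them faithfully.

YOLO was developed on everyday photographs, and it relies on objects being large enough to resolve, mostly visible and similar to its training examples. With the pen filling the frame, I get roughly 1.3 mm per pixel, so even a day-old chick spans several dozen pixels. That is ample.

Could 1000 epochs overfit the detector? It could, but the training frames are drawn randomly from the very footage I want to score, with identical pens and equipment. Poor transfer to another building wouldn't matter here. The coloured light belongs to incubation, so it won't tint the images either.

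Visibility is less assured, because chicks crowd together and can merge into one detection. Still, I am expecting only a few at the feeder on average, seen from above. Missing one in ten there would move the ratio from 4 to 3.6. Erasing the difference would require missing three quarters of feeding chicks while finding every drinking one, which is implausible.

I therefore expect about four chicks at the feeder and one at the drinker per frame, a ratio of roughly 4:1. Individual five-minute clips will swing widely as the group feeds or sleeps, but the overall means should sit near those values.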